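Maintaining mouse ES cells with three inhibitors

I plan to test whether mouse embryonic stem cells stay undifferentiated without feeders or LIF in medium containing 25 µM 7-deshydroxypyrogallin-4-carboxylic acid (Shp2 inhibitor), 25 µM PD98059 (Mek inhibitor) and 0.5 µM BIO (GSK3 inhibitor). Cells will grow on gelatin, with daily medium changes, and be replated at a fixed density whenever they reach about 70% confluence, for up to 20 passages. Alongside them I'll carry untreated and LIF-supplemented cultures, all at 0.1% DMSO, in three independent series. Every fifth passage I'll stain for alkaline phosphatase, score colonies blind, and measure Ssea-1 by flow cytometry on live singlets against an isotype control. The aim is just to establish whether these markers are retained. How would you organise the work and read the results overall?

I'd first ask whether the combination pushes the cells the right way. Shp2 and Mek inhibition both reduce the Erk signalling that promotes differentiation, while GSK3 inhibition supports self-renewal through β-catenin. Marker retention without LIF is therefore a reasonable expectation.

Could the cells merely be poisoned or arrested, keeping markers they already had? That might mislead me over a few days, but here they must repeatedly regrow from a fixed density to 70% confluence. At a rough fivefold expansion per passage, five passages mean about 3,000-fold growth, which would dilute away both arrested cells and inherited marker protein. Serious toxicity would show up as a failure to reach the next passage, and moderate slowing wouldn't invalidate the staining.

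I'd also consider whether the cocktail selects for undifferentiated cells instead of preventing each cell from differentiating. It may do some of both, but either would satisfy the stated aim of retaining markers in the culture.

I'd start each series by splitting one well-characterised culture into the three arms, measuring both markers at baseline and keeping the basal medium and serum lot constant. Each arm would be passaged on its own schedule, with dates, viability and cell counts recorded to give cumulative doublings. At passages 5, 10, 15 and 20, I'd score colonies as undifferentiated, mixed or differentiated at a fixed time after plating, and record Ssea-1 percentage and intensity against each arm's own isotype control. I'd sample the untreated arm early too, since it may stop expanding before passage 5.

I'd expect untreated cultures to flatten and lose both markers within a few passages, and LIF cultures to retain them. The inhibitor cultures will most likely retain them too, perhaps with slower growth. If they do so while continuing to expand in all three series, I'd conclude that the cocktail maintains these markers without feeders or added LIF.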